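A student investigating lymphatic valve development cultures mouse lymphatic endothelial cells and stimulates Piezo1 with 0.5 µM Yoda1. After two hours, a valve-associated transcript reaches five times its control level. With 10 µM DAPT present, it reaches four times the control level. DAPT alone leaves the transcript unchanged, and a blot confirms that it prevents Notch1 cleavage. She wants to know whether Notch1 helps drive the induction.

**Question 1. Do her observations establish a role for Notch1?**

They do not. The increase above control falls from four units to three, a loss of one quarter. DAPT can also lower the endothelial calcium response to Yoda1 by around 30%, so the cells may simply have received a weaker signal. The blot shows that cleavage stopped without showing that the transcript needs it. Unchanged basal expression says nothing about stimulated calcium entry. Near-complete loss of induction would have been harder to explain this way.

**Question 2. How can she tell whether the signal was weakened?**

She must measure it, since the evidence for this effect is narrow and may not carry over to mouse lymphatic cells.

1. Prepare parallel wells crossing vehicle and Yoda1 with vehicle, DAPT and the ADAM10 inhibitor GI254023X at 5 µM. Keep the original doses and inhibitor timing.
2. Load 2 µM fura-2-AM for one hour and wash for 30 minutes.
3. Record a 60-second baseline, then add Yoda1 or vehicle.
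4. Integrate the baseline-subtracted 340/380 ratio over one fixed window that covers the sustained response.
5. Subtract the area of each matching control without Yoda1.
6. Calculate the loss as 1 − (area with inhibitor / area with vehicle).

She cannot subtract this percentage from the transcript loss, because transcription need not follow calcium linearly. Lowering Yoda1 to match the calcium response under DAPT and comparing induction is a reasonable, though unvalidated, control.

**Question 3. What would justify attributing the induction to Notch1?**

Induction should also fall under interventions that spare calcium entry, as GI254023X is expected to do. In the same six groups, she should measure cleaved Notch1 at 30 minutes and RNA at two hours, including Hes1, Hey1 and Dll4 as positive controls. Everything is normalised to the shared vehicle control, because inhibitors can push basal cleavage close to background. Since both proteases cut other proteins, she should add Notch1 knockdown with its own calcium check. If all three interventions remove cleaved Notch1 but only DAPT lowers induction, she should suspect the upstream effect.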